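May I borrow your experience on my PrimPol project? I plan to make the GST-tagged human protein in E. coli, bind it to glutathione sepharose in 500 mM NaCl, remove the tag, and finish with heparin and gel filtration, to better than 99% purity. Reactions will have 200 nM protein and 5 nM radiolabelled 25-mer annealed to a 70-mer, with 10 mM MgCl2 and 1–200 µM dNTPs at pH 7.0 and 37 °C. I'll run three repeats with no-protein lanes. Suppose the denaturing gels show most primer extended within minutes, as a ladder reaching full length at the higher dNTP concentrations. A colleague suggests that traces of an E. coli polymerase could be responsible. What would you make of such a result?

If this conclusion later proved wrong, the weak step would be the purification, because anything that travels with your protein is also missing from the no-protein lanes and present in every repeat. Your colleague is right that 99% purity cannot settle it. A contaminant at 0.1% would be roughly 0.1–0.2 nM, and that much Pol I could extend much of a 5 nM primer within minutes.

The question is whether that much would survive your procedure. Binding in 500 mM NaCl disrupts the DNA-mediated associations that usually carry host polymerases along, and they have no particular affinity for glutathione. Heparin is a weaker safeguard because it binds many polymerases, but gel filtration then discriminates at least partly between PrimPol, at about 65 kDa, and Pol I, at about 103 kDa. Carryover sufficient to dominate the reaction is possible but unlikely after all three steps.

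The result also needs no contaminant to explain it. PrimPol is a DNA polymerase of low processivity that works with magnesium, although manganese stimulates it. At a fortyfold excess over primer, repeated binding and short bursts of synthesis should give a ladder that reaches full length as dNTPs rise. Pol I generally works well at low micromolar dNTPs, so a need for higher concentrations leans towards PrimPol, although a ladder alone does not identify the enzyme.

I would read your gels as PrimPol's own DNA-dependent polymerase activity, consistent with distributive synthesis, and proceed. To answer your colleague directly, purify the active-site mutant D114A/E116A in the same way and assay it at 200 nM. I expect it to leave the primer essentially unextended.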